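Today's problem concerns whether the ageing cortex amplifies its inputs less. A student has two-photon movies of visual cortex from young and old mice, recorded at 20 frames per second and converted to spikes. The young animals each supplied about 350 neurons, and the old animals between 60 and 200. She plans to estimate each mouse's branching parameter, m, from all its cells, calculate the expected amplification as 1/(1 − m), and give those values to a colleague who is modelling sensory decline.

Notice that the old mice supplied fewer neurons. When a fixed sample of cells is summed into slow frames, multistep regression underestimates m, badly below about 100 cells. Her amplification formula would turn that error into apparent ageing.

She should first refit random subsets of each mouse's neurons and plot m against subset size. With ages hidden, she picks one size where the curves flatten, tentatively at least 125, and lists the mice excluded for falling short. Averaging repeated draws at that size gives the m to pass on. Because matching remains an untested safeguard, she should also try other sizes.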